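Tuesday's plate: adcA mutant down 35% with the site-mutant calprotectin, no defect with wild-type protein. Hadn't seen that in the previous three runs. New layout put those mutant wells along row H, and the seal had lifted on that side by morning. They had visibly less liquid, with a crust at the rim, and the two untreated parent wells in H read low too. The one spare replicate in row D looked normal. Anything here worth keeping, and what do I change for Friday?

The 35% drop is almost certainly evaporation, so I shouldn't count it as a phenotype. The seal lifted, the wells lost liquid, and the untreated parent read low in the same row. The normal replicate in D agrees with my previous three runs, although one well proves little alone.

I'll exclude all of row H, record why, and keep the raw file. Interior wells are usable if their volumes and controls were normal, but row G needs a look first. Rescaling to the parent wells in H won't rescue anything, because drying is uneven and concentrates both protein and salts.

For Friday:

1. I'll use only B2 to G11 and fill the perimeter with 200 µl of sterile water.
2. Each condition gets at least three wells spread across rows, with mutant and parent side by side so position can't mimic genotype.
3. I'll dry the plate top, press a fresh seal down with a roller, and check the edges after the first hour warm.
4. Before trusting the readings, I'll check final volumes and compare untreated parent wells across the plate.

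An overnight trial with a water-filled plate will show whether the seal holds. If it lifts again, I'll switch to a lidded plate in a humidified box. The defect is only worth pursuing if it returns in full interior wells.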